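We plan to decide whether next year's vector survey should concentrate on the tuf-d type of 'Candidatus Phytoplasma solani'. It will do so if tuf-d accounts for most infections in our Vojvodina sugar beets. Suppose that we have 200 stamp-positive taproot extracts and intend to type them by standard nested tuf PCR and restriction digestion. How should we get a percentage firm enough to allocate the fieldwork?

A root enters the type count only if it amplifies. With N infected roots, U untyped roots and D identified as tuf-d, the true share in the collection lies between D/N and (D + U)/N. The width of that interval is U/N, so reducing U matters most.

Tuf1f/Tuf1r followed by fTufAy/rTufAy leaves nearly half of such beets without a usable band. Suppose that 90 fail, and 77 of the other 110 are tuf-d. The obvious estimate is 70%, but it assumes that the missing roots resemble the rest. The bounds are 38.5% and 83.5%, which do not settle whether there is a majority.

Reamplify those 90 extracts with fusAF1/tufBR1 and then fusAF2/tufBR1. At roughly nine recoveries in ten, about nine roots remain untyped, and the interval shrinks from 45 percentage points to about 4.5.

Type all products by separate HpaII and TaiI digests on 8% polyacrylamide, against tuf-a, tuf-b and tuf-d references. Recalculate both bounds, and commit the survey to tuf-d if the lower one exceeds 50%.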